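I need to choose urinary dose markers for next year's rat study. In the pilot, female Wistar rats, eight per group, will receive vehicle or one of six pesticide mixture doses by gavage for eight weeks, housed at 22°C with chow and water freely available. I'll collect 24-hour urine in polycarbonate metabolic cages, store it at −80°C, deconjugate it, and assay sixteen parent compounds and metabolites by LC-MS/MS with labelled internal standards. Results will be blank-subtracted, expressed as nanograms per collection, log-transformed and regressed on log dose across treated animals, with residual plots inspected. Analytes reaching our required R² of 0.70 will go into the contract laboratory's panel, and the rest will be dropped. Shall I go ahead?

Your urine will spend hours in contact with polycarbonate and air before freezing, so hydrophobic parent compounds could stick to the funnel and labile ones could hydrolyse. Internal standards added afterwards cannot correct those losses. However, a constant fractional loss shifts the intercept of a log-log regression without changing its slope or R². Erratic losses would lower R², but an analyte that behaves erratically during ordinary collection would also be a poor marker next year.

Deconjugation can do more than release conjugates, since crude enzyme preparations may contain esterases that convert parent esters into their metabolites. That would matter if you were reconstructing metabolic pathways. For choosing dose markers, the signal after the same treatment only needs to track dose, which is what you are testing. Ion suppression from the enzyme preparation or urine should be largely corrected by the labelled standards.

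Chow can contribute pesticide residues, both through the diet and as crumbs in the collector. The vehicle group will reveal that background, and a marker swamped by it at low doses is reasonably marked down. Could the calculation itself mark down a good analyte? Nanograms per collection is concentration multiplied by recovered volume, which helps only if concentration falls as volume rises. Polar metabolites may behave that way, although uniform housing and 24-hour collection should already smooth out much of the dilution. Lipophilic parents can be passively reabsorbed in the kidney, leaving their concentration fairly independent of flow. For them, multiplying would mostly add variation in urine output and completeness of collection. That could pull a useful marker below 0.70, with residuals that look like ordinary scatter.

I would run the pilot but change the selection rule. Fit each analyte against dose both as concentration and as amount, which needs no extra samples. Keep concentration unless amount is convincingly better, and only then apply the cutoff.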